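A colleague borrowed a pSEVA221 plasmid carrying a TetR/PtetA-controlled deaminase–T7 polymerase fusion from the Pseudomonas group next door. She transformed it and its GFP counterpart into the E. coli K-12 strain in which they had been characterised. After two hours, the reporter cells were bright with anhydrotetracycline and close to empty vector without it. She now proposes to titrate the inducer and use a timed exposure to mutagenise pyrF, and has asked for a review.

Her plan is sound. The concern with this cassette arises when it is moved into P. putida, where it can be almost fully on without inducer in the EM42 lineage. Even there, evidence is limited and Tet designs vary between labs, so anyone making that move should test their own construct. She is working in E. coli, in the strain used to characterise the plasmids, and her untreated reporter is dim. She can proceed normally.

1. Run a dose series from zero to 0.5 µM anhydrotetracycline, collecting cytometry samples at zero, one and two hours. Keep the empty-vector culture as the background reference.

2. Calculate (induced − empty)/(uninduced − empty) from the medians. If the denominator is within measurement noise, report background-subtracted fluorescence, because the ratio will be unstable.

3. Choose a dose that gives clear expression with acceptable growth. Expose the mutator strain for the planned time, wash, and allow outgrowth before selection. Existing fusion protein will take some time to dilute away.

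4. With pyrF between a T7 promoter and terminator, plate on uracil with and without 5-fluoroorotic acid. The dilution-corrected count on selective plates divided by the count on uracil alone gives the resistant fraction.

5. Carry uninduced, empty-vector and polymerase-only cultures in the same repair background. These show ordinary leak, spontaneous mutation and the effect of transcription alone. Add rifampicin plates for a rough view of mutation elsewhere in the genome.

6. Sequence pyrF and the region beyond its terminator to see what changed and how far the activity extends. Label counts from resistant colonies as mutations per selected clone, since they are not population averages.

She can read the difference between treated and untreated cultures as the effect of induction. Nothing here calls for a new regulator.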